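Surface plasmon resonance is meant to confirm that two proteins bind, by flowing one over the other on a chip. A real partner can fail when purified as a dimer, probably because the site faces its twin. Separate the subunits and it binds.

Likewise, one antibody stains only the rim of a huntingtin aggregate that another stains throughout, probably because its site is less exposed in the middle. In both, assembly seems to hide something that is present.

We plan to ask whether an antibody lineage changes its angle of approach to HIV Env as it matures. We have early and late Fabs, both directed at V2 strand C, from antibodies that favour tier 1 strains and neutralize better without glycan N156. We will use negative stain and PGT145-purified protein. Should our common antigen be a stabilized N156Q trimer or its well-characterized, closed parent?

Notice that we again need access to one spot among close-fitting subunits, which can shut a binding partner out. Adjacent protomers are our equivalent of the twin or the aggregate's core. With the parent, we might find Fabs only on single protomers, get no complexes to compare, and call the lineage destructive.

Choose N156Q. Unlike the dimer, our antigen must open while staying assembled. The neutralization pattern suggests that these Fabs need that occluded-open state, and on limited evidence, deleting the glycan can make whole complexes visible. Keep N160, and include the parent as a control. Because certain N156 mutants bind PGT145 weakly and are more often non-native, establish binding before purification, and see intact trimers by EM before adding either Fab.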